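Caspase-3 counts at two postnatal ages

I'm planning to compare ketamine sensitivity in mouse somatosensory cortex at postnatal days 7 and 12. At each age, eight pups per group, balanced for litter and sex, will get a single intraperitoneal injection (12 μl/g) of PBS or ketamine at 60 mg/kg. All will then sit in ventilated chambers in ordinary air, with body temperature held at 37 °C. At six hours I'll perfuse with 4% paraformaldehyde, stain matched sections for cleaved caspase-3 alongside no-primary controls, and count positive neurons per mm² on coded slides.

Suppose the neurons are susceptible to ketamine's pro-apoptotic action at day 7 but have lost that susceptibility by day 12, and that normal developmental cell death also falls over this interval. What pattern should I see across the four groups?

If I imagine getting a misleading result despite clean controls, I look first at what happens only to the sedated pups. Ketamine could depress breathing, and neither PBS nor no-primary controls would separate hypoxic death from a direct drug effect. However, that would take substantial, sustained hypoxia. Ketamine preserves respiratory drive comparatively well, a single 60 mg/kg dose is modest for a mouse, and neonatal brains tolerate low oxygen relatively well. With ventilated chambers and maintained temperature, I think this is unlikely to shape the counts, though I would watch colour and breathing.

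Next I wonder whether six hours away from the dam could raise apoptosis. It might add a little, but it is a short separation for warmed pups, and both treatment groups share it. It would have to overwhelm the drug response to change the pattern, which seems implausible. Six hours also suits the transient cleaved caspase-3 signal.

Finally, cortical growth spreads neurons out, lowering counts per mm² at day 12. That would modestly exaggerate the baseline decline, but it cannot create or remove a ketamine effect within an age.

So I expect the highest count in day 7 ketamine pups, clearly above day 7 PBS pups, which should themselves show appreciable developmental apoptosis. Both day 12 groups should be lower than day 7 PBS and about equal to each other. That gives an age-by-treatment interaction, with ketamine increasing apoptosis only at day 7.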